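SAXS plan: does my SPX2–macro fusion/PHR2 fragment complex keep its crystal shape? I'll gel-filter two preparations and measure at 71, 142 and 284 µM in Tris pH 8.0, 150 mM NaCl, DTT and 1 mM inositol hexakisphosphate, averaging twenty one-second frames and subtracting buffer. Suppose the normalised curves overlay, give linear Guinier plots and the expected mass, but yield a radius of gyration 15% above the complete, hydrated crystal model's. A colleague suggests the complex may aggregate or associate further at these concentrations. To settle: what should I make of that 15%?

Your colleague's suggestion makes a testable prediction. Reversible association should increase the apparent mass and radius of gyration across a fourfold concentration range, while large aggregates should bend the low-angle Guinier plot. A 15% increase in radius is about 32% in its square, and enough oligomer to supply that would normally raise the mass noticeably. Overlaying curves, linear Guinier plots and the expected mass in two gel-filtered preparations make this unlikely. Comparing early and late frames will check for beam-induced aggregation.

The comparison itself could also be biased. Missing residues and an omitted hydration shell commonly make crystal models look too small, but yours includes both. Mismatched inositol hexakisphosphate or oxidised DTT could leave a subtraction error, so use the column buffer as the blank. However, a fixed mismatch would matter four times more in the most dilute sample and spoil the overlay. Residual errors of a few percent are plausible, but 15% is not.

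I would take the difference as real: your complex is, on average, more extended in solution than in the crystal, with the same stoichiometry. The likeliest explanation is that the macro domain or flexible PHR2 segments move outward once released from lattice contacts. It does not by itself show that the SPX2–PHR2 interface has changed. Examine the pair-distance distribution and dimensionless Kratky plot, then fit the full curve with the core fixed and the appendages mobile. Only if that fails would I invoke a rearranged core.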